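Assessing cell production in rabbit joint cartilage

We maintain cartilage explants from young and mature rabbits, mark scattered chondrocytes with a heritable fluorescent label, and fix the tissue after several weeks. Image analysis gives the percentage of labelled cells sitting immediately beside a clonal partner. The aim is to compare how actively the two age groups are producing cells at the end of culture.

Counting every pair as a new division could make quiet cartilage look proliferative, because matrix holds sisters together. Mouse cortical astrocytes likewise remain about 20% paired after division nearly stops, although cartilage needs its own baseline.

1. Add EdU for the final 24 hours to mark recent DNA synthesis.
2. Compare ages using EdU-positive labelled cells / all labelled cells, since this does not depend on sisters separating.
3. Count EdU-negative pairs to check how much pairing lacks evidence of recent replication.
4. Describe total pairing as tissue organisation, because proximity cannot date a division.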